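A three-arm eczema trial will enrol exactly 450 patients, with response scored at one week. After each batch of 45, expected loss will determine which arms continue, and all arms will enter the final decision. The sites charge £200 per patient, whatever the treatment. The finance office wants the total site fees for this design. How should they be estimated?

Model answer: Early results here control which options are measured further. Such dropping can raise familywise error despite a fixed total, probably because an arm that stops recruiting keeps a misleading estimate. That may well happen in this trial, and it would matter to anyone asking whether a declared winner is real.

To affect the fees, however, dropping would have to change either the number of patients or the price of each. Enrolment is exactly 450, and the charge is identical across arms, so every possible sequence of drops produces the same bill.

Ordinary multiplication is enough, with no simulation or allowance for dropping. Budget 450 × £200, or £90,000.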